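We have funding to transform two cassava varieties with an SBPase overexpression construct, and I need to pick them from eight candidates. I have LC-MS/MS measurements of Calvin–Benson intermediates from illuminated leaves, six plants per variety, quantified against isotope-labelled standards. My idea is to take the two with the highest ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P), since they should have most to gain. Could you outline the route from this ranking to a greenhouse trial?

Before choosing, find out how much of each variety's SBP takes part in photosynthesis. In cassava, expect roughly half to stay unlabelled in ¹³CO₂. It may be an inactive pool or an indistinguishable compound, and your standards expose neither. Whether its share differs among varieties is untested, so your ranking could change.

1. Feed all eight varieties humidified air with ambient-level ¹³CO₂ at growth light and temperature. Freeze-clamp unshaded leaves between ten seconds and sixty minutes, and include unlabelled controls.
2. Measure all isotopologues, correct for natural abundance, and confirm that the other intermediates label strongly.
3. For SBP and S7P, estimate the active fraction as f ≈ 1 − m₀, where m₀ is the wholly unlabelled fraction at the plateau.
4. Rank again on (SBP × f_SBP)/(S7P × f_S7P), keeping the raw ratios alongside. This estimate assumes that active material turns over fully and the rest never labels.
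5. Transform your revised choices, then compare their assimilation and SBPase activity with untransformed controls in the greenhouse. The ratio only nominates candidates, while the assimilation response tests whether SBPase limits them.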